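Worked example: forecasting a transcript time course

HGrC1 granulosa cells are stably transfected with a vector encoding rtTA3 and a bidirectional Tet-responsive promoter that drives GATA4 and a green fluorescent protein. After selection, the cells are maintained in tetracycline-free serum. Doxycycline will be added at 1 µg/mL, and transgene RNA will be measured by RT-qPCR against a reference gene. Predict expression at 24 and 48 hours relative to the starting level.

Expect abundant transcript from the outset, with relative values probably near one at both later times.

The vector alone suggests a 10-100-fold rise. However, HGrC1 was immortalized with a Tet-Off system and still expresses its activator, tTA. Without doxycycline, tTA binds the vector's operators and drives transcription. With doxycycline, tTA lets go and rtTA3 takes its place. The usual forecast could therefore be too high by one to two orders of magnitude. Tetracycline-free serum simply leaves tTA fully active.

Continuous expression from such vectors has been observed in HGrC1. The flat drug response is inferred, and it may shift with the relative strength of the activators. Test it as follows.

1. Trace the derivation of the cells. Record every introduced regulator and the promoters controlling the immortalizing genes. This step does most to determine the prediction.

2. Transfect parental cells with a Tet-responsive reporter lacking rtTA. Strong signal suppressed by doxycycline indicates active tTA. Use parental cells for any tTA PCR as well, because rtTA3 is closely related.

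3. Sample vector-bearing cells with and without drug at 0, 24 and 48 hours. Calculate ΔCt = transgene Ct − reference Ct, and fold induction = 2^(untreated ΔCt − treated ΔCt).

4. Examine baseline ΔCt and green fluorescence, since setting time zero to one conceals existing expression. A ratio near one with plentiful transcript suggests an already active promoter. With scarce transcript, it suggests failed delivery or activation.

5. Measure parental growth with and without doxycycline. If tTA drives the immortalizing genes, the drug may alter proliferation independently of GATA4.

6. Match the design to the goal. For sustained expression, treat the vector as constitutive and compare several clones with identically selected fluorescent-protein-only controls. For timed onset, use cumate control, transient transfection or a tTA-free host.

Label a sample uninduced only when its expression is a small fraction of the induced level.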